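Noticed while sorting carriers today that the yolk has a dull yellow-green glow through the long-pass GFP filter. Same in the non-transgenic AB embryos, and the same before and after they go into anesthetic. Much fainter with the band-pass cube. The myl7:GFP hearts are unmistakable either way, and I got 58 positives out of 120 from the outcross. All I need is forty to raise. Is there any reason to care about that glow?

No, that is normal yolk autofluorescence. It appears in your AB embryos, so it has nothing to do with the transgene, and it looks stronger through the long-pass filter because that passes yellow emission that the band-pass blocks.

Your 58 out of 120 is just what you'd expect from a heterozygous parent with a single insertion locus. Use whichever filter you prefer and raise forty with bright hearts. If convenient, keep all 58 until 5 dpf, so you can choose those with inflated swim bladders and no edema.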